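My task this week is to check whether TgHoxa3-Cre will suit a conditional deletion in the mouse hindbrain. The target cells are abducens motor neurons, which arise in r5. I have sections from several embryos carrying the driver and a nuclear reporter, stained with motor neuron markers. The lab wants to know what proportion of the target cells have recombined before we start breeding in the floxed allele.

This driver misleads people when their cells might come from caudal r6, which it misses. Excluding an r5/r6 origin then calls for MafB-Cre with verified coverage. My cells are established r5 derivatives, however, so they lie within the TgHoxa3-Cre domain and extra driver crosses would not change the decision. I will identify the abducens nucleus as usual and, for each embryo, divide its reporter-positive motor neurons by all its motor neurons. If that fraction is consistently high, we can start breeding and confirm loss of the gene product in the mutants.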